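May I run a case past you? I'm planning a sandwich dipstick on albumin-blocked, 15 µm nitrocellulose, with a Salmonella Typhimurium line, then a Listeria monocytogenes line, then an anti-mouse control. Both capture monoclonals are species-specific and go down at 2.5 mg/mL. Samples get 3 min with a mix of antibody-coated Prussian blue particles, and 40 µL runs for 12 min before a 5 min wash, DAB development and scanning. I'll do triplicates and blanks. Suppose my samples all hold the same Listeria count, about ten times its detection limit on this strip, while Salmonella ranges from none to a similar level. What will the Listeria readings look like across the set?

The Listeria line is second, so I first wonder about its position. The liquid front slows as it climbs, and a farther line can have a different signal and detection limit. But this line is in the same place on every strip, and your tenfold margin was defined on that layout, so distance affects all the samples equally.

What varies is how much material the Salmonella line catches on the way. To matter, it would have to remove Listeria complexes or obstruct the flow. The capture antibodies are species-specific, and Salmonella binds its own antibody-coated particles, so it should not use up the Listeria label. As for obstruction, even a generous hundred thousand captured cells would occupy roughly 0.0001 µL, against a few tenths of a microlitre of pore space under a typical line. With 15 µm pores and Salmonella only reaching a level similar to the Listeria, that leaves the path essentially open. The 12 min run and the wash should therefore deliver and clear much the same material each time.

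The Listeria readings should be clearly positive and roughly constant across the set, with ordinary strip-to-strip scatter about the size of that within your triplicates. The Salmonella line will go from blank to increasingly dark as its count rises, with no meaningful accompanying trend in the Listeria line.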